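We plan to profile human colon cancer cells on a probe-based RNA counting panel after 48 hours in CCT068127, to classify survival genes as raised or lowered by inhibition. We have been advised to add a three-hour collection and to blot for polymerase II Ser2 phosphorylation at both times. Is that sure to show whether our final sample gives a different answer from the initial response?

Without the addition, we could classify a responsive gene as unaffected. This compound lowers MCL1 mRNA in colon cancer cells within hours, but the message returns within a day under continuing low phospho-Ser2.

Yes, the design will reveal measurable disagreement between those two times, because it observes both directly. It will not explain the disagreement or prove that an early change comes from CDK9, since the compound also inhibits CDK2.

We will normalise counts to references validated under treatment, then calculate log2(drug/vehicle) separately for each collection. Phospho-Ser2 will be compared with matching vehicle, alongside total polymerase II.

If phosphorylation is never reduced, classification will wait until inhibition is established. Where it is equally reduced at both times and a gene's change persists, we will use the 48-hour value. Recovery of phosphorylation, or an RNA change that weakens, flips or arises only late, will be reported as a response to extended treatment.

For discordant genes, we will carry the direction from the earliest inhibited sample forward to genetic testing.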